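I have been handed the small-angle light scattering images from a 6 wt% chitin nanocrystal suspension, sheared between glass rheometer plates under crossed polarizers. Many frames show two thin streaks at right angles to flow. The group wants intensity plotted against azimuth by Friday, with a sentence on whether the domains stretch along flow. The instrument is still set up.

Elongated domains would give those streaks, but so could the glass or optics, even between crossed polarizers. I need sample-free images with the same beam position, polarizers, exposure, and gain. One won't do, because turning the lower plate brings different glass into the beam, so I'll record several plate angles. If streaks appear, I'll clean and remeasure, then mask any that persist in the blanks, treating those sectors as missing in every azimuthal plot. I'll only suggest stretched domains if the streaks are absent from all blanks, survive cleaning and reloading, and follow deformation reproducibly.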